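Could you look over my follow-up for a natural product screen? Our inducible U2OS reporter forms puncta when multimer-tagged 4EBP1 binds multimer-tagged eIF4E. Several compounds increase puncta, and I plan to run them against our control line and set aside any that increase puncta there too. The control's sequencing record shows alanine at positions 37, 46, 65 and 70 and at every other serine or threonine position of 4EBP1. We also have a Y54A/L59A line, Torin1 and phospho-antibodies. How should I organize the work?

A counter-screen line is informative only if mTORC1 inhibition cannot raise its signal. That condition can fail when just the four major sites are mutated, probably because other regulated sites remain, and real inhibitors then get rejected. Your control has no serines or threonines left in 4EBP1, so go ahead with the line you have.

1. Induce the wild-type, control and Y54A/L59A lines over a range of expression, so that you can compare cells within matched fluorescence bins.
2. Treat each line with vehicle, each compound, or 50 nM Torin1. Allow about 12 hours, since the half-time in U2OS cells is roughly two hours.
3. Image about 50 cells per condition in each of three replicates. Score the percentage with more than ten puncta, adjusting that cutoff to your background.
4. Read the reference wells first. Expect roughly 70–90% of Torin1-treated wild-type cells to be positive, and your control to be equally high with vehicle and Torin1. The evidence for these mutants comes from one reporter design and experience elsewhere is mixed, so let these wells confirm their behavior in your hands.
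5. Apply your filter. A compound that reproducibly adds puncta in the control is probably affecting the reporter by another route and can be set aside.
6. Inspect the Y54A/L59A wells. This mutant disrupts eIF4E binding, so puncta here point to aggregation that an already saturated control might conceal.
7. Blot endogenous phospho-S6K and phospho-4EBP1 after treatment with the remaining compounds. Puncta also depend on phosphatases, so use the blots to decide which hits inhibit mTORC1.

If you add a washout, do not reject a compound just because puncta linger for a few hours. This reporter is normally slow to reverse.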